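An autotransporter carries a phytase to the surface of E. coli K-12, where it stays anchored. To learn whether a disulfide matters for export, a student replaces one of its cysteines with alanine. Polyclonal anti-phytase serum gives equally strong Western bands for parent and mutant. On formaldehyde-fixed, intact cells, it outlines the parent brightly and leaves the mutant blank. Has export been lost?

A cell becomes fluorescent when three conditions hold: the passenger is made, it reaches the outside, and its folded, fixed form presents sites that the serum binds. Bright cells establish all three. Blank cells show only that at least one has failed.

The Western establishes the first condition. It cannot establish the third, because SDS and heat uncover sites that folding conceals. Nor does a polyclonal serum guarantee it, since few of its epitopes may be accessible, and one substitution can alter conformation across hundreds of residues. Trapped phytase and exported, active phytase could thus produce identical data. Each useful test must bypass the third condition.

1. External protein can meet an external protease. Incubate intact, unfixed cells at 10^9 cells/mL and 37°C with proteinase K, initially 20 µg/mL. Select a duration that removes the parent passenger while preserving a protease-sensitive periplasmic control. Stop digestion and blot alongside undigested cells. The original serum works because this readout is denatured.
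2. External protein can present a different epitope. Place triple FLAG near the C terminus of both passengers, distant from the cysteine, and confirm that expression is unaffected. Co-stain for FLAG and phytase with untagged and export-defective controls. FLAG alone indicates export with concealed phytase epitopes.
3. Shed protein can be found in the medium. This passenger stays anchored, however, so an empty supernatant would be uninformative.

It follows that exposure in either of the first two tests, preferably both, indicates export. A defect requires expressed protein that resists shaving, with no surface tag or release. Because resistance might come from the fold, the protein must also be digested in permeabilized cells. Discordant results stay unresolved.

The evidence for concealment is slim, its frequency unknown, and its conformational basis inferred. Different fragments from parent and mutant in limited proteolysis time courses, blotted for FLAG, would support that explanation. Use one host throughout, since genetic background can alter staining.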